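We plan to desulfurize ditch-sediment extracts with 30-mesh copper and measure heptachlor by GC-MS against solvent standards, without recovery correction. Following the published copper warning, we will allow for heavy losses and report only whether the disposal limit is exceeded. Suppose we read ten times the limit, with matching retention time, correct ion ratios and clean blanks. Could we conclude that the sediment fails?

Yes. A false positive is the obvious fear, but those identity checks and blanks would address it.

You are borrowing an expectation from different conditions, which can mislead. A protease site that works in a tube, for example, may remain largely uncut in cells, probably because neighbouring protein obstructs it. Your warning concerns fine powder, whereas coarse, acid-activated, well-rinsed granules leave roughly 80–90% of heptachlor intact in solvent. You may well be overestimating the loss.

However, that error needs a way into the decision, such as a correction factor, and you apply none. Whether copper destroys most of the heptachlor or hardly any, a tenfold excess remains an excess. Run the cleanup as planned and, given that reading, report the failure.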